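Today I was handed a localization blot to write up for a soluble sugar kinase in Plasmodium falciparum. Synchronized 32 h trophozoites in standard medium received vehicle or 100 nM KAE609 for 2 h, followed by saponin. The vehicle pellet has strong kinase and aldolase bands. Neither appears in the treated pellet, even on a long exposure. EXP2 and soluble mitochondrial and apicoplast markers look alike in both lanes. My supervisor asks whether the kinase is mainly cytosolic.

I would worry about 100 nM if I were trying to interpret a surviving band. At that dose, a cytosolic enzyme can remain partly trapped after aldolase has escaped, and the remainder can pass for an organellar pool. That situation calls for a 2 h treatment at 1 µM next to the lower dose and vehicle.

Here, however, the kinase has left the pellet altogether. Too little drug causes excess retention, and I have no retained signal to explain. A higher dose would not change my answer.

The ordinary controls are enough. The vehicle lane shows that the kinase is detectable and stays put with saponin alone. EXP2 shows that the treated pellet was recovered, and the soluble organelle markers argue against rupture of the mitochondrion or apicoplast.

I will divide the treated kinase/EXP2 ratio by the vehicle ratio as usual and report retention as below detection. My write-up will say that the result supports a mainly cytosolic kinase in trophozoites, although a pool too small for the antibody to detect remains possible.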